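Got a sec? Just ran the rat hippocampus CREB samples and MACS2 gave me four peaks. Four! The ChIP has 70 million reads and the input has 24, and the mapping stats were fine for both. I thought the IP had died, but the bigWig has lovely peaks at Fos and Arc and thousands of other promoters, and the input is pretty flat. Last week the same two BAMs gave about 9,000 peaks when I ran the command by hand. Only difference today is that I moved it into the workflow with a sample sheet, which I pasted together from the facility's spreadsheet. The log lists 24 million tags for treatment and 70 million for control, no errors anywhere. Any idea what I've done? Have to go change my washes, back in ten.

You've almost certainly swapped ChIP and input in the sample sheet. Your ChIP has 70 million reads, but the log shows 24 million for treatment and 70 million for control. MACS2 is therefore looking for places where the input beats the ChIP, which gives almost nothing and raises no error. Your IP is fine.

Check the command recorded at the top of the log or the peaks.xls file: the ChIP BAM should follow -t and the input should follow -c. Correct the sheet and rerun into a fresh output directory so the workflow can't reuse today's results. If the sheet looks right, check whether the workflow reads its columns in a different order, or renames or links the files incorrectly.

You should see 70 million treatment tags and get your roughly 9,000 peaks back. If the counts are the right way round but the peak number still differs noticeably, compare the q-value cutoff, genome size, duplicate handling and paired-end setting with last week's command, which will be in that run's peaks.xls.

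Check every other row against the facility's spreadsheet too, since the same paste may have swapped or shifted other samples, and regenerate anything made downstream of today's peaks.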